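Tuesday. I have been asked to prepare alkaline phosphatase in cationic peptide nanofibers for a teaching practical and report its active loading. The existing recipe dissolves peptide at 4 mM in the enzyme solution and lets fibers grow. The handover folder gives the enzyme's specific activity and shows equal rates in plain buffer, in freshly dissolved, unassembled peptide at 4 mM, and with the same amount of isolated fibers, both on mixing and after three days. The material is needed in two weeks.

Is there any reason to change the order of addition? Growing fibers around an enzyme causes trouble when free peptide molecules inhibit it. Then fresh powder can do worse than old, partly assembled powder, and I would need to make and clean the fibers before loading them. Here, though, unassembled peptide at the working concentration leaves the rate unchanged, and nothing is lost over the assembly period. That cause is absent, so I will follow the existing recipe.

First, I will make up the usual buffer. The phosphatase should be negatively charged at mildly alkaline pH, which suits these positive fibers.

Second, I will dissolve the peptide at 4 mM with the enzyme present, using several enzyme concentrations to find a useful load. The mixtures can stand for three days at room temperature. Each gets a peptide-free control held for the same time at the same temperature.

Third, I will collect the fibers at about 400,000 g for an hour at 4 °C, save the supernatants, and take up the pellets in fresh buffer.

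Fourth come the assays. My recovery is the whole pellet's activity over the whole control's activity. My active loading is pellet activity divided by the product of free specific activity and fiber mass, which gives milligrams of active enzyme per milligram of fiber.

Fifth, I will account for any shortfall. Protein and activity in the supernatant would mean incomplete capture. If neither is there and the pellet is weak, I will consider buried active sites or precipitation, and look for the latter by spinning an aliquot for five minutes at 8,000 g. If only the lowest loads recover poorly, I can try serum albumin at 1 mg/mL.

Finally, I will check that activity stays with the fibers through washes of up to 300 mM salt, and repeat the best condition with a second peptide batch. That all fits within the two weeks.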